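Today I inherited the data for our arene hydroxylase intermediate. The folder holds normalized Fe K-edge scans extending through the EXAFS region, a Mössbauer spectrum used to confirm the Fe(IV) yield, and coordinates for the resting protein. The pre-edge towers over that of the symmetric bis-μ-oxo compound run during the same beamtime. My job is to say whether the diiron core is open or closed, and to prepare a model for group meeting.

The usual approach is to divide by the reference area and credit a severalfold excess to terminal Fe=O. Its flaw is that short, covalent, uneven bridging bonds also mix 4p character into the 3d orbitals. Skewing a closed core can multiply its calculated area by about four, which puts it among open cores. So far, I can only say that at least one iron is far from centrosymmetric.

First, I'll build symmetric closed, distorted closed, and open QM/MM models inside the protein. I'll vary terminal protonation and hydrogen bonding, since both affect intensity.

Next come the two tests that matter most. I'll compare each model's Fe–Fe distance with the EXAFS fit, expecting roughly 2.8–3.0 Å for closed cores and at least 3.2 Å for open ones.

Then I'll simulate each model's Mössbauer spectrum from its two calculated isomer shifts, good to about 0.1 mm/s. I'll use the measured quadrupole splitting because computed splittings are less trustworthy. The distortion that brightens a closed core should also pull its shifts apart, perhaps by most of 1 mm/s, against a few tenths at most for open cores. A single narrow doublet would count against it. Two doublets wouldn't establish it, since open cores can have unequal irons too.

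Finally, I'll calculate the pre-edges by TD-DFT and compare shape, weighted energy Σ(fE)/Σf, and area kΣf, where f is oscillator strength and E is transition energy. I'll fit k and the energy shift to known complexes treated identically, allowing at least 10% error in area.

I'll name a structure only if it satisfies everything together. Strong intensity, similar irons, and a long distance would support an open core. The fourfold figure has a narrow computational basis and doesn't tell me how common such cores are, so I'll rederive these ranges for our ligands and spin state.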